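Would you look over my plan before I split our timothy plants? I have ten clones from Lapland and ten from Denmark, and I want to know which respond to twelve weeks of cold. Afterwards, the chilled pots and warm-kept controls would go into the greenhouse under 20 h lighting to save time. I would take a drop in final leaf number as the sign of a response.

Score heading in place of leaves, comparing chilled pots with controls grown alongside them. Greenhouse timothy mostly keeps a similar leaf total even when it needs cold to head, so your criterion would miss real responses. Also shorten the lighting to 16 h, because 20 h can let a cold-requiring clone head unchilled, while 12 h would stop flowering altogether. Record heading dates for about 100 days, list non-heading pots separately and repeat the run. Report a clone as responsive at 16 h if chilling makes its heading earlier, more complete or possible at all.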